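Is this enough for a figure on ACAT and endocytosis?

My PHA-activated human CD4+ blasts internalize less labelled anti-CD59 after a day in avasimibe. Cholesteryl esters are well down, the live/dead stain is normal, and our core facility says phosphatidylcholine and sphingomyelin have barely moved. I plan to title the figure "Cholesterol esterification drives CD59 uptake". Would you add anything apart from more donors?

I would add two lipids and two treatments before using that title. Avasimibe also turns down glucosylceramide synthase (GCS) in cells like yours, and steady phosphatidylcholine and sphingomyelin don't exclude that. The changes to look for are less hexosylceramide and more ceramide at the plasma membrane, potentially on the scale you would get from D-PDMP, a GCS inhibitor. This hasn't been widely replicated, so ask your core to measure both.

Work out hexosylceramide over ceramide and normalize to each donor's vehicle sample. A consistent drop is your warning, whether or not ceramide itself climbs.

The deciding experiment is uptake with pactimibe and eliglustat next to your existing conditions. Dose pactimibe, a GCS-sparing ACAT inhibitor, to remove as much ester as avasimibe without harming the cells. Your title is supported if it reduces uptake with sphingolipids intact while eliglustat does nothing. The reverse points to GCS, and a response to each suggests both pathways.

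Don't swap eliglustat for D-PDMP just because it's in the freezer. It can disturb lysosomal cholesterol, among other things, so a match would be ambiguous. A GCS knockout would do.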